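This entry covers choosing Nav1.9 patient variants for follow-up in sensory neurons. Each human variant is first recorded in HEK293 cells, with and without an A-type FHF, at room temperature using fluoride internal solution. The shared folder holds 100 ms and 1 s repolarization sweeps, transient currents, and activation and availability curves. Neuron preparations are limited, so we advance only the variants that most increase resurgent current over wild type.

1. Superimpose each variant's normalized traces with and without FHF. Resurgence is the added hump, normally about 2 ms after repolarization. The slow rise needs no FHF, so ranking by overall maximum can advance the wrong variants.
2. Set a fixed interval after control tails subside and before the slow rise. Beginning at 4 ms sacrifices around 20% at −70 mV, so begin sooner where possible. Check every variant, since mutations can alter timing.
3. Score 100 × (leak-subtracted inward peak in the interval)/(transient peak near −30 mV). Never deduct late current, because that penalizes variants whose slow component grows most.
4. Inspect the 1 s sweeps. The hump should disappear while the slow component lasts, supporting their separation.
5. Tabulate final current separately and compare it across voltages with activation × availability × (V − Erev). It is probably window current, and this tests that interpretation. Use each condition's own curves, because FHFs can shift availability.
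6. Select variants by their early score relative to wild type with the same FHF, since amplitude depends on the FHF used.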